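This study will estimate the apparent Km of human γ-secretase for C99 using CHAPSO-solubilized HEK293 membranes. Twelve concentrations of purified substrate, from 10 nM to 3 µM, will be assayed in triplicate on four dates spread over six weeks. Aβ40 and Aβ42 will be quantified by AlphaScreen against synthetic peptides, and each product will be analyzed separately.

Only runs started immediately after their own C99 purification will be eligible. Limited evidence indicates that freezer storage, particularly past one week, distorts low-substrate readings while sparing maximal activity, apparently through aggregation. Neither linear standards nor a high plateau will therefore qualify a run. Reactions at the four lowest concentrations and the highest will be serially diluted, and dilution-corrected Aβ must agree within replicate error. Runs with no passing range will be repeated with new substrate. Accepted data will be fitted to v = Vmax[S]/(Km + [S]).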